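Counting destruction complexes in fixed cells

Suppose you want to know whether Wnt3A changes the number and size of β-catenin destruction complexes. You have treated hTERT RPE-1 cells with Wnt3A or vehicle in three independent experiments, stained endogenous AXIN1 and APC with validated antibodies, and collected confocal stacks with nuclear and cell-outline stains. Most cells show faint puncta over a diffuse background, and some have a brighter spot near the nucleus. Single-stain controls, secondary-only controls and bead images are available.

First consider whether the cell line gives these proteins another reason to gather. HEK293 cells express adenoviral E1B-55k, which can collect endogenous AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, typically one per cell and 1–4 µm across. Its visibility differs between laboratories, so anyone using that lineage should check by co-staining E1B-55k and score the aggregates separately.

RPE-1 cells are retinal pigment epithelial cells immortalized with telomerase, and they carry no E1B-55k. Ordinary object-based colocalization is therefore appropriate, with no viral co-stain or knockdown.

1. Check the single-stain controls for bleed-through. Use the beads to measure resolution and correct channel registration.
2. Outline each cell in three dimensions, omitting those cut by the image border. Aim for at least 100 cells per condition, chosen without regard to their puncta.
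3. Subtract background and set each channel's threshold with reference to the controls and the diffuse cytoplasmic signal. Apply the same rules to both treatments.
4. Segment AXIN1 and APC separately, then identify double-positive objects with an overlap rule fixed in advance. Include the brighter spots beside the nucleus, since position alone does not establish an artifact.
5. Estimate chance overlap by randomizing one channel's object positions within the cytoplasm, and compare it with the observed overlap.
6. Record object number, size and intensity for each cell, along with diffuse signal. Report objects at the resolution limit as unresolved.
7. Summarize each experiment, then compare Wnt3A with vehicle using the independent experiments as replicates.

Describe the resulting objects as candidate destruction complexes, because colocalization does not demonstrate β-catenin degradation. Native complexes may also be too small for confocal imaging to resolve, so a cell with diffuse staining may still contain them.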